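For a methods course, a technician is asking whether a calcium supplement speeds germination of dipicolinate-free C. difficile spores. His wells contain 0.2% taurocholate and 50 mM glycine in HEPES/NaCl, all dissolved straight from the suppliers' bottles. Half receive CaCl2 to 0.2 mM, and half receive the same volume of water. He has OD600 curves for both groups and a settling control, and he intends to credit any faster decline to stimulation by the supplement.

**Question 1. What would make such a comparison ambiguous?**

Chelating the reference wells would, because it also removes the low-micromolar calcium apparently needed for germination to proceed at all. Relief of that block could then pass for co-germinant activity.

**Question 2. What do his reference wells contain?**

They contain untreated reagents and water, so their background calcium remains available.

**Question 3. Is his intended interpretation sound?**

Yes. He should normalize each curve to its first reading, correct for settling, and compare rates. A reproducibly faster decline means that the supplement stimulates germination.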